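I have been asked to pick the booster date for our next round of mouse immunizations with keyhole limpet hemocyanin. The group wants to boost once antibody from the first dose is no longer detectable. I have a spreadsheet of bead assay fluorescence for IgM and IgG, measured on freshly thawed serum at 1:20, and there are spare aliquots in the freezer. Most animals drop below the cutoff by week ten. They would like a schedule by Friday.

My date rests entirely on the faintest samples, so can I believe those negatives? These sera still had active complement, which can depress bead signals roughly two- to tenfold, probably by blocking the secondary antibody. Peak bleeds would survive that loss, but a fading response would vanish, and I would boost too early. Diluting further might uncover plentiful IgG, though I can't count on it for scarce IgM.

Other labs have had mixed results, so I should check with our antigen. I'll split early, peak, late and negative sera, give half of each 30 minutes at 56°C, and run both halves at 1:20, 1:40, 1:80 and 1:160. I'll suspect interference if heated divided by unheated fluorescence clearly exceeds that ratio in negatives, or if unheated signal climbs with dilution.

Heating can lift background too. I need about 25 negatives to set a mean plus three standard deviations for each isotype, treatment and dilution. If heating improves separation, I'll rerun every bleed heated, probably at 1:20. Only then will I pick a date.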